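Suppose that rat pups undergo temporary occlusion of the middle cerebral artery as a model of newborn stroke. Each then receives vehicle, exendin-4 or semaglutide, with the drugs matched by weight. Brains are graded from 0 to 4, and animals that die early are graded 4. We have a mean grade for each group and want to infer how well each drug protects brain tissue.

Let U be the untreated grade, B the drug's benefit and H any added damage from low glucose. In a simple additive model, survivors average U − B + H. If a fraction p dies, the group mean is

M = (1 − p)(U − B + H) + 4p.

M can therefore equal U even when B is large, and no sample size separates B from H using M alone.

Matching doses does not equalise H or p. In mouse pups after hypoxia-ischaemia, semaglutide can cause prompt, sustained hypoglycaemia and deaths at a dose where exendin-4 does not. The evidence is narrow, so its relevance to rats must be checked.

The procedure follows from the terms. Count deaths to obtain p, and average survivors separately. To see whether H is plausible, measure glucose in injured pups of each group before dosing and at 30 minutes, 2 hours and 24 hours. If it falls, shrink H and p by lowering the dose and giving oral glucose, initially 2 mg/g, remeasuring to confirm correction.

Since dose may alter B and glucose may alter U, test vehicle and both doses with and without supplementation. Protection emerging at the original dose, relative to supplemented vehicle, supports masking.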